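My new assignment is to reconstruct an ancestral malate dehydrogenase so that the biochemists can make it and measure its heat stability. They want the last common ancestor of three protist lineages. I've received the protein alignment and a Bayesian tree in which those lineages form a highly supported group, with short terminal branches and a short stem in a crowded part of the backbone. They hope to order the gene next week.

I should hold the order until I know whether low divergence alone predicts this group. Reconstruction software will return an ancestor for any node I supply. Yet these three might share only retained ancient residues, their real relatives having been drawn toward other fast branches. High posterior support wouldn't reveal that.

I need two rankings that don't depend on the supplied tree. One counts unique substitutions at nearly invariant columns. The other records where 100 random sequences, of alignment length and average composition, attach when added singly under parsimony with 20 random addition orders. I'll remove sequences or groups taking at least 5% and repeat for roughly four rounds to uncover moderately fast lineages, relying on ranks as taxa dwindle. Then I'll recheck using each remaining lineage's slowest representative.

If my three keep coming out least diverged, I'll tell the biochemists that their target node may be an artifact. This thinly tested diagnostic can't prove that, so I'd consult other genes and reconstruct under the plausible alternative trees before we choose what to make.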